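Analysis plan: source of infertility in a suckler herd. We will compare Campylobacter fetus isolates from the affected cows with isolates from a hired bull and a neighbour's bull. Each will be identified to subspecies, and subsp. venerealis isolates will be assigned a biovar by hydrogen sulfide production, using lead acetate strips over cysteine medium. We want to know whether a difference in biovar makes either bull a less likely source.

The usual first step would be to compare strips at 72 hours and call the negatives biovar venerealis. However, some intermedius isolates are still negative then, so a cow and a bull carrying the same biovar could appear to differ. We will therefore read every negative again at five days, when most of the missed intermedius isolates have turned positive and biovar venerealis remains negative.

Because subsp. fetus usually blackens the strip too, isolates will enter the comparison only if positive for both nahE and ISCfe1 by PCR, using ISC2 primers for the latter. Each run will include an uninoculated vial, a biovar venerealis strain and a known H2S-producing intermedius strain for the full five days. Only the last should blacken. Any other pattern will prompt purity and reagent checks.

Isolates still negative will undergo L-cysteine transporter PCR. We will record 310 bp as venerealis and 714 bp as favouring intermedius, with the negative strip reported alongside. A biovar mismatch will count against a bull as the source only after these steps are complete.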